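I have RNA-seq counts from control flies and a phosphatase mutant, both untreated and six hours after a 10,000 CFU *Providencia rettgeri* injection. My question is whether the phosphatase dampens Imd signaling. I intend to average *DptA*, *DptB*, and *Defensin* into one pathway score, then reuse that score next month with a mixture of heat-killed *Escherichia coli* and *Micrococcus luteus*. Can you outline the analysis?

Strongly induced genes do not necessarily register excess signaling. In your infection, both Diptericins can be unchanged by the loss of an Imd inhibitor. *Defensin* receives Toll input as well, which can hide an inhibitor specific to Relish-only transcription. Your entire score could therefore stay flat in a true positive.

Specify *Attacin D* as the primary outcome before looking. Fit your usual count model and report its fold change and confidence interval for infected mutant versus infected control. Examine untreated flies for baseline differences. View *Defensin* separately: a parallel rise fits broad restraint, whereas *Attacin D* rising alone hints at selectivity. Do not require the Diptericins to agree.

Choose afresh next month, because the heat-killed mixture can make *Attacin D* depend on both pathways. Include *Relish* and *spätzle* mutants, and favor genes that need the former but not the latter for induction.

This guidance rests on limited evidence, and other groups' findings vary. Test your chosen gene in identically challenged *pirk* mutants before interpreting an absence of change.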